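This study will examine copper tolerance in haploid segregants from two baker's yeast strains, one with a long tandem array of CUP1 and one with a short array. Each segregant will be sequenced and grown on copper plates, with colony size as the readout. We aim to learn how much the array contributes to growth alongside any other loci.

The customary first analysis is a marker scan, but markers record only the array's parental origin. At plasmepsin II/III in malaria parasites, offspring can inherit the markers without the parental copy number, and scans can miss a real dosage effect. That may not carry over to CUP1, but our reads make counting cheap. For every phenotyped segregant, we will divide depth over one reference repeat unit by single-copy flanking depth. We will then regress colony size on copies within each genotype at the strongest other locus, and report those slopes with confidence intervals.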